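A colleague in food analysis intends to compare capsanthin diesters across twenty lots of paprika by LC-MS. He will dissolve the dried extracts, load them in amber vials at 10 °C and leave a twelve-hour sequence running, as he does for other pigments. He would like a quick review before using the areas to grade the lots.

The tray temperature needs checking. Zeaxanthin dipalmitate in goji extracts is stable at 20 °C but reads roughly ten percent lower per hour at 10 °C. That loss is not established for paprika esters, although they too are very apolar.

He should divide one extract, near the top of the detector's linear range, among sealed amber vials at 10 °C and 20 °C. After twelve hours, he should alternate several injections from each, neither warming nor shaking them. A cold deficit exceeding injection scatter means grading at 20 °C. Otherwise, he can keep his routine.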